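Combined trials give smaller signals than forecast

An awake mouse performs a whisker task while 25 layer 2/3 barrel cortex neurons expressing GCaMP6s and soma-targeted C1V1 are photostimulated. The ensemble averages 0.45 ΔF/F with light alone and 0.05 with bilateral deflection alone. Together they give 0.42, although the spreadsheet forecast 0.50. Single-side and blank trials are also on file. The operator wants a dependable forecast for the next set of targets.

The likely cause is that the average mixes two kinds of cell. Neurons well driven by the contralateral whiskers respond at about the sum of their separate responses. Untuned and ipsilateral-preferring neurons fall roughly 0.1 ΔF/F short. Five of the former and twenty of the latter would produce this gap of 0.08. Subtracting 0.08 everywhere would fix the mean while underestimating the driven cells by that entire amount.

1. Split the ensemble, even if it was selected for tuning. On separate trials, compute the area under the ROC curve (AUC) between sides for preference. Score responsiveness as 2 × AUC − 1, using stimulus versus blank trials.

2. Find each class's mean response to light alone, P, and deflection alone, S.

3. Forecast P + S for well-driven, contralateral-preferring cells, with no deduction. Forecast P + S − D for the rest, starting at D = 0.1. A touch-silent cell can therefore respond less than it does to light alone.

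4. Interleave light, deflection, combined and blank trials. With C as the combined response, calculate D = P + S − C by class and session, and use these values from then on.

5. Allow extra sessions, since few cells respond strongly to both light and touch. For power calculations, provisionally give D a standard deviation of 0.07–0.11 across groups, and repeat with a smaller D.

6. Verify that D nears zero in the most responsive cells. Also plot C − P against the sensory response of responsive non-targets across sessions, expecting a downward trend. Light can lower these neighbours' responses by about a fifth, so they are not an unaffected control.

The starting values have limited support and apply to 6 mW per cell with 500 ms of simultaneous stimulation. Remeasure if the indicator, power, timing or area differs, or if network responses are weak. Whether suppression subtracts or divides is unsettled, so recheck D when P changes.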